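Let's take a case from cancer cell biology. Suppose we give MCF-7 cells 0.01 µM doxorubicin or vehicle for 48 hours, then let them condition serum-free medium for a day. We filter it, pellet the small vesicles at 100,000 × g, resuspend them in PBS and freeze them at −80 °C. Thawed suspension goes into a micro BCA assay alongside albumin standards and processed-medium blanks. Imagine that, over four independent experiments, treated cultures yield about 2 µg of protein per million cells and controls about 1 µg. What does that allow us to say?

The micro BCA assay relies on protein reducing copper(II) to copper(I) in alkaline solution, and the copper(I) then forms a purple complex with bicinchoninic acid. Other reducing or coloured substances can add signal, so we might wonder about doxorubicin, which is red and redox-active. However, 0.01 µM is only about 6 ng per millilitre. Even a few millilitres of the original treatment medium hold just tens of nanograms, and most of that is discarded when we change the medium and pellet the vesicles. What remains could not mimic an extra microgram of protein. Freezing may rupture some vesicles, but their protein stays in the suspension we assay, and both groups are handled alike.

We can therefore say that doxorubicin-treated cultures yield about twice as much protein per cell in the small-vesicle pellet, roughly 2 µg against 1 µg per million cells over a day, in albumin equivalents. This is a measure of the fraction's total protein, so it could reflect more particles, more protein per particle, or both.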